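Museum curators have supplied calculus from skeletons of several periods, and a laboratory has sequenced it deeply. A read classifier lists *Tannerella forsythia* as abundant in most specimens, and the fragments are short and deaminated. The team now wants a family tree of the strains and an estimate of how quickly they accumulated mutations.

The customary route is to call SNPs against the classifier's top hit, but this counts an unlisted relative's differences as mutations.

**Question 1: Which relative matters here?**

Old calculus often carries *Candidatus* Tannerella abscondita. Its reads pass as *T. forsythia*, lengthening branches and distorting rates. Because it has neither prtH nor forsylisin, it also resembles an ancestor that had yet to acquire them.

**Question 2: What distinguishes the two, if deamination and abundance cannot?**

Whole-genome similarity does. Build and bin a de novo assembly per specimen, requiring at least 50% completeness and under 10% contamination. Combine the bins with isolates and ancient and modern assemblies covering the genus. Draw species boundaries at 95% average nucleotide identity, and seek agreement from universal and species-derived marker phylogenies. Missing genes are insufficient evidence, because degradation and assembly failure also remove them.

**Question 3: Which specimens belong in the rate estimate?**

After mapping to all species representatives together, use the confirmed *T. forsythia* specimens. Set mixtures aside, regard unassembled specimens as uncertain, and analyze the sister species separately.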